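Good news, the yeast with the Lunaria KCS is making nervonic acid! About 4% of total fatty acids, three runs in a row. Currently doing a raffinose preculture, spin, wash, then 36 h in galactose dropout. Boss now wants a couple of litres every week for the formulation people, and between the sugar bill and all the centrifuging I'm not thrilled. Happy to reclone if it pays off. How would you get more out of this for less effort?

I'd reclone behind a strong constitutive promoter, TDH3 or TEF1, in the same high-copy backbone and grow on 2% glucose. That removes both expensive sugars and the wash, leaving one spin at harvest. Inoculate dropout medium at an OD600 of about 0.1 and grow for 48 to 72 hours in baffled flasks no more than a fifth full.

Compare three transformants with your current method at 50 mL first. Use an internal standard and judge by milligrams of nervonic acid per litre, since more biomass can outweigh a lower percentage.

- Until the clone is ready, skip the spin and wash by adding galactose to 2% directly to the raffinose culture. Raffinose doesn't repress induction.
- If constant expression slows growth or the yield drifts down, use the ADH2 promoter, which switches itself on as glucose runs out.
- If this will run for months, integrate the cassette and use YPD, which is cheap and gives much more biomass. You may need several copies to match the plasmid.

Start each week's batch from a frozen stock, because serial passage favours poor producers. Letting the cells settle overnight in the cold room and decanting will cut most of the remaining centrifuging.

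Do ask the formulation people how much they need, as two litres will probably give milligrams to tens of milligrams. For grams, consider Yarrowia or buying it.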